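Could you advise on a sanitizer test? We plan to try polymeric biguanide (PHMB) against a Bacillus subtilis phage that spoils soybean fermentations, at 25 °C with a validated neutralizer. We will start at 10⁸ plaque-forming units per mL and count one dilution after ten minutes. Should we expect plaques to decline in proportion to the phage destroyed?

Your readout gives one signal per separate particle, whatever that particle contains. Such readouts drop whenever particles join. RNA-coated magnetic beads, for example, gather in pure water, probably linked by their RNA, and appear as fewer, larger particles with no beads lost.

PHMB can draw intact dairy phages together, with each cluster yielding one plaque. If yours responds similarly, which needs checking, plaques will fall further than infectious phage does, and you will overrate the product despite the neutralizer.

Before quoting a log reduction, titer consecutive tenfold dilutions at 0, 2, 10, 20 and 30 minutes, in three trials. Recurring mismatches between dilutions, or rebounds beyond a water control's scatter, suggest aggregation and make inactivation unquantifiable. If neither occurs, report reduced plaque-forming units, and seek electron microscopy before claiming destruction.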